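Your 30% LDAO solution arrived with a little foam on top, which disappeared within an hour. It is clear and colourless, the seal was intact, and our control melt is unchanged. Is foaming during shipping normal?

Yes, that's normal. LDAO is a surfactant and foams readily when shaken in transit, which does it no harm. With an intact seal, a clear, colourless solution and an unchanged control melt, you can use it as usual. To avoid bubbles when dispensing, mix by gentle swirling and pipette slowly, or use reverse pipetting.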